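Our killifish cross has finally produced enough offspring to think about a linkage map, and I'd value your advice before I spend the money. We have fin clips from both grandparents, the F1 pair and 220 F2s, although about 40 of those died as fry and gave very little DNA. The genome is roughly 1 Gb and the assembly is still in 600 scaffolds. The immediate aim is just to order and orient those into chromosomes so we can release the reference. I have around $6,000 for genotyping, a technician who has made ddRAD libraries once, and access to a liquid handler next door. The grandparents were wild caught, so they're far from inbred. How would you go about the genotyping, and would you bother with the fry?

I'd use ddRAD on the 180 good F2s plus the grandparents and F1s, and skip the fry. That gives 360 meioses, enough to anchor most of the assembly, and poor DNA adds errors that inflate maps. Keep the fry frozen in case you later want to investigate segregation distortion.

1. Digest the assembly in silico to choose enzymes and a size window giving 10,000 to 20,000 loci. Compare SbfI and PstI, each paired with MspI.
2. Pilot about 12 fish, including both F1s, with 200 to 300 ng of DNA each. This checks marker yield and gives your technician practice.
3. Use the liquid handler for normalisation and bead cleanups. Size select pools identically, ideally on a Pippin, because shifting windows cause missing data.
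4. Aim for 20x per locus, budgeting 1 to 2 million 150 bp read pairs per F2. Make duplicate libraries of the four parents and grandparents, with two to three times the depth. Roughly $3,500 to $5,000 should cover reagents and sequencing, but get quotes and borrow adapters if you can.
5. Build the map in Lep-MAP3 as an outbred family, using the grandparents for phase. Markers heterozygous in either F1 are useful, so don't restrict yourself to fixed grandparental differences. Check parentage first, and drop loci with over 20% missing data or repeated Mendelian errors, since wild fish often carry restriction site polymorphisms.
6. Anchor with Lep-Anchor or ALLMAPS using both the male and female maps, and inspect scaffolds spanning two linkage groups for misjoins.

If the pilot struggles, or a core offers libraries at about $10 to $15 each, switch to whole genome sequencing at around 1x, with the F1s and grandparents at 20x. It puts markers on more small scaffolds, though the budget will be tighter.

Either map will leave some scaffolds unoriented where recombination is low. Hi-C is the best complement, and could do most of the scaffolding alone if you don't need the map itself, so flash freeze tissue from a spare fish now.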